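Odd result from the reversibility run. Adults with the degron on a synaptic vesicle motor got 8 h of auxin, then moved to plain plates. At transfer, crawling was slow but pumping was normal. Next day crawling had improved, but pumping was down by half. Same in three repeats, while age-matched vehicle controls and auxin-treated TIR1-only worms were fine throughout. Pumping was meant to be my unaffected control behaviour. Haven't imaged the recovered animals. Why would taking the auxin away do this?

My best bet is that pumping is failing as a delayed result of the depletion, and would have dropped even if you had left the worms on auxin. The motor can stay low for days after transfer, so your 8 hour pulse may be a much longer depletion. Each behaviour fails after its own delay, possibly because synapses keep working on their existing stock. Crawling can therefore improve on partly restored motor while pumping is just starting to fail. Fast pumping depends on neuronal input, especially from MC, so it isn't a safe control for this protein.

The possibilities, in order, are:

- Pumping responds slowly and needs more motor or more time to recover. It should fall with or without withdrawal, and may return later or be spared by a shorter pulse.
- The motor returns especially slowly in pharyngeal neurons. Degradation can continue for hours after transfer, and recovery varies between cells. A lower auxin dose should help.
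- Restoring the motor itself disturbs the circuit, perhaps because synapses compensated during the loss. This is less likely, and predicts a drop only after withdrawal.

The quickest test is to split worms after 8 hours between plain and fresh auxin plates, keeping your vehicle controls. Score both behaviours at transfer and about 4, 8, 24, 48 and 72 hours later. If pumping falls in both groups, withdrawal isn't needed for the defect. If it falls only on plain plates, and that timing shifts when you withdraw later, you have a real withdrawal effect. Count pumps from video with worms on matched lawns, at least 30 minutes after handling.

Image some at transfer, 24 and 48 hours, comparing pharyngeal neurons with the ventral cord and with vehicle controls. Low motor points to continued depletion, while restored motor with little synaptic RAB-3 or SNB-1 points to a cargo lag.

If pumping never returns, suspect lasting synaptic damage only if the motor is back to control levels. Try a 2 to 4 hour pulse at a quarter of the dose, checking that it still slows crawling, or a TIR1 driver that spares pharyngeal neurons. For now, report crawling as recovering and pumping as a delayed defect, and use your TIR1-only worms as the specificity control.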